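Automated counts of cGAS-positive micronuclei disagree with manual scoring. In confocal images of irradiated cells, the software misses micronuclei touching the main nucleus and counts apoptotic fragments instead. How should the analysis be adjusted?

Segment nuclei and micronuclei in separate passes, and exclude apoptotic cells before scoring cGAS. Adjusting a single threshold will usually just trade one error for the other.

- Find the main nuclei first on the DNA channel, with minimal smoothing and no dilation, since both absorb adjacent micronuclei. Apply a morphological opening with a disk slightly wider than your largest micronucleus, then subtract the result from the original mask to recover touching candidates.

- Detect small objects separately with a top-hat filter, splitting contacts by watershed. Start with diameters from 1 µm to one third of the nuclear diameter and circularity above 0.7. Require an intensity dip at the contact to distinguish micronuclei from buds.

- Reject apoptosis at the cell level. Flag clusters of three or more bright fragments without an intact nucleus, and require each micronucleus to share a cell with a healthy nucleus. Micronuclei are usually no brighter than their parent, whereas apoptotic chromatin is condensed. Don't exclude on number alone, because irradiated cells can have several true micronuclei.

- Measure cGAS last, within each DNA mask, relative to nearby cytoplasm with the main nucleus excluded. Twofold enrichment is a reasonable starting cutoff, ideally checked against cGAS-knockout cells.

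Before rebuilding, overlay the masks on about 20 errors and inspect the individual slices. If missed objects separate in z, maximum projection is the problem, and you should segment by slice or in 3D. If they are outlined correctly but then discarded, relax the size or shape filter.

Tune on roughly 200 manually marked micronuclei, then lock the settings and test on separate, blindly scored control and irradiated fields. Aim for about 90% precision and recall in each, since matching totals can hide errors that cancel. Report both micronuclei per intact cell and the fraction positive for cGAS.

If agreement remains poor, train an ilastik object classifier or review flagged objects manually. In the next staining, add cleaved caspase-3 and a cell outline stain to simplify exclusion and parent assignment.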